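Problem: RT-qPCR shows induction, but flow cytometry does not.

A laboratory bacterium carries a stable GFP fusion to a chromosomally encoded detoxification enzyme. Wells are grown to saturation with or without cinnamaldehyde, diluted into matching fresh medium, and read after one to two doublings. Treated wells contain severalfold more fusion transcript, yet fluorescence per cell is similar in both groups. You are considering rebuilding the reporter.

Possible cause: The control cells may have been bright from the start. Metabolites in saturated, untreated wells can induce the same enzyme, while treated wells may clear the additive and end up dimmer. Stable fusion protein remains long after its mRNA has decayed, so fading controls can match brightening treated cells. This can happen with matched preculture media and without a general stress signature. A rebuilt reporter would behave the same way.

What to do: First, run both saturated precultures through the cytometer alongside untreated cells kept in prolonged exponential growth. Subtract autofluorescence, and allow for cell size and GFP maturation. Divide the untreated preculture's signal by the exponential reference to obtain C.

If C is high, allow log2[(C − 1)/0.1] doublings to bring the inherited excess below 10%. For C = 7, that means about six. Dilute repeatedly into the appropriate fresh medium to maintain growth and exposure.

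The diagnosis remains tentative until the fluorescence ratio moves toward the transcript ratio. If it stays flat, investigate translation, degradation or the fusion itself.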